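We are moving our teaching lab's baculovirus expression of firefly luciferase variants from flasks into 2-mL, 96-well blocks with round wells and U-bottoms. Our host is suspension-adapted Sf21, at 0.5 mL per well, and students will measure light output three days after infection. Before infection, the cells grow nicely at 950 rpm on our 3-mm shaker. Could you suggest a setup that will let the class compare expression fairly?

Start at 1,200 rpm and keep that speed after adding virus. Your trial run used cells at their smallest. Infection enlarges them, and because settling velocity rises with the square of diameter, a quarter more width means roughly 60% faster sinking. Students could mistake unevenly settled cultures for differences between variants.

The 1,200-rpm figure comes from one group's work with Sf9 and Hi5, so confirm it for Sf21 before the class. Run infected 0.5-mL cultures at 1,000, 1,200 and 1,400 rpm until the cells are visibly enlarged. Stop each block, look straight away for a deposit, and take a sample near the surface. Mix that well and take another. If the mixed sample contains more cells, they were settling. Use a setting with no deposit, no added loss of viability and no liquid on the seal.

For the practical, use breathable seals, 27 °C and about 70% humidity. Grow one reference variant in a flask too, and check that its light output per milliliter is similar in both formats.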